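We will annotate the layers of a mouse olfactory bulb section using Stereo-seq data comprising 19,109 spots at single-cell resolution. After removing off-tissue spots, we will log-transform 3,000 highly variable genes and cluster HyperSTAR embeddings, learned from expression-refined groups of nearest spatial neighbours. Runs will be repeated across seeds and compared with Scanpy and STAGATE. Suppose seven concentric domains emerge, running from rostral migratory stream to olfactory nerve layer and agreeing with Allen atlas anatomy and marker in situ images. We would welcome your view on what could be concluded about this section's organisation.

One consideration is whether the spatial unit could determine the layers you recover. Single-cell-sized spots have sparse counts and can yield fragmented clusters, while broad neighbourhoods can merge thin layers or create a transitional ring from mixed signals. To change your reading, that smoothing would need to span a substantial part of a layer and produce a band with no identity of its own. Your spots are roughly 10 to 20 micrometres across, compared with tens of micrometres for the mitral and internal plexiform layers and roughly a hundred or more for the thicker ones. Refining neighbours by expression should also limit mixing across borders. Edges could plausibly move by a spot or two, but fragmentation or heavy blurring would be unlikely to yield seven ordered domains with the appropriate markers.

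The comparisons also differ in what they can establish. Seeds, Scanpy and STAGATE all use the same section, so any capture artefact or transcript diffusion is shared and would not be exposed by their agreement. The Allen anatomy and in situ images, however, come from other animals and different methods, so they would not share those errors. Differences in section plane and animal affect layer width and the extent of the central stream, but should not rearrange the laminar order. That makes them a good reference for identity, though a weaker one for exact boundaries.

If the result is as you describe, you can conclude that this section shows the expected concentric, transcriptionally distinct organisation of the olfactory bulb. From the centre outwards, the domains can reasonably be annotated as the rostral migratory stream, granule cell layer, internal plexiform layer, mitral cell layer, external plexiform layer, glomerular layer and olfactory nerve layer. These are tissue domains containing mixtures of cell types, with the borders of the thinnest layers least precisely placed, and the annotation is well supported at that level.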